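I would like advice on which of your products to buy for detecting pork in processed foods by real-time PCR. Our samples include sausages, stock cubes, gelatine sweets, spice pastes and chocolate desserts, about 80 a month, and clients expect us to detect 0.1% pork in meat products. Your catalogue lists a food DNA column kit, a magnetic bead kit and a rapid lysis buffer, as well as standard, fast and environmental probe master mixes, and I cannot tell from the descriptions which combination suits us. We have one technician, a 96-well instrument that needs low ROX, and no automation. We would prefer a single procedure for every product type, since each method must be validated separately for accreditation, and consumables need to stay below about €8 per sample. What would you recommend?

I would buy the food DNA column kit and the environmental probe master mix. Columns suit 80 samples a month by hand, and environmental mixes are designed to tolerate inhibitors such as those in cocoa and spices. Before ordering, confirm low ROX compatibility and get a quote covering duplicates, controls and repeats against your €8 limit.

Magnetic beads become attractive if you automate. Rapid lysis and the standard or fast mixes are better kept for simple meat samples, and would mean a second validation.

As a starting procedure, homogenise a generous portion, digest 200 mg with proteinase K at the kit's recommended temperature, and elute in 50 µl. Run 2 to 5 µl in duplicate with a porcine mitochondrial assay under about 100 bp, because processing fragments DNA. Include an internal amplification control, an extraction blank and a 0.1% pork reference, and write a tenfold dilution retest for inhibited samples into the method.

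Gelatine sweets will be the weak point, as they may contain almost no DNA. Allow a scaled up lysis of 1 to 2 g in the same procedure, and report negatives as "pork DNA not detected", which does not exclude porcine gelatine. Peptide mass spectrometry is the fallback for those.

Try one small kit on spiked chocolate, spice paste and sweets first, since accreditation will still require evidence for each matrix group.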